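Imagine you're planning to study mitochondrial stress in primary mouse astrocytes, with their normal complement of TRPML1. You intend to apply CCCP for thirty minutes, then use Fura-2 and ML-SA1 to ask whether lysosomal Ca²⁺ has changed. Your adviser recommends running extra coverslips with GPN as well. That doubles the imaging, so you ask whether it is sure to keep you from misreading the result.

Let's see what can happen without those coverslips. In cells overexpressing TRPML1, an hour of 10 μM CCCP gives a larger ML-SA1 peak. You might conclude that the lysosomes hold more Ca²⁺. Yet the response to GPN, which bypasses the channel and roughly reflects the store, gets smaller. The larger peak probably arises because reactive oxygen species sensitize TRPML1.

Your astrocytes have endogenous channels and a shorter exposure. CCCP does increase agonist-evoked current at endogenous channel levels, but the opposing Ca²⁺ responses are established only for that overexpression setting. You have to test your own.

So will the advice work? For finding out whether the two responses disagree, yes. You're measuring each one instead of guessing. It doesn't guarantee a true store size, because this pairing hasn't been compared with a direct measurement of lysosomal content.

Here's how you do it. First, prepare sister coverslips for vehicle and CCCP, and give each coverslip just one probe. Otherwise the first probe takes Ca²⁺ away from the second. Next, image with Fura-2 in Ca²⁺-free solution containing 1 mM EGTA. Choose a submaximal ML-SA1 concentration, and make sure both probes give clear, unsaturated signals in vehicle-treated cells. A signal at its ceiling can't show you an increase. Then compare treatment with vehicle, probe by probe, in at least three experiments.

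If the responses change differently, you've found divergence, and its cause is a separate question. To say that TRPML1 drains the store, you must show that Ca²⁺ inside the lysosomes drops and that the drop requires TRPML1 activity. If the responses move together, or neither moves, sensitization can still be hiding, so record lysosomal currents before you dismiss it.

Take your adviser's suggestion, run both probes, and put both results in the figure.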